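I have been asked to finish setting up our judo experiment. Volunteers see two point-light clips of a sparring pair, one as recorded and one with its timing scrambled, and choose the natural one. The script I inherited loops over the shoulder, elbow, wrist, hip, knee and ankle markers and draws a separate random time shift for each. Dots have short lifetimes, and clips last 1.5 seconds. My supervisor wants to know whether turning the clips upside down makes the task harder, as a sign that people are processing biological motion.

Before I book anyone, I should ask whether this scrambling can reveal an inversion cost. I would worry if each arm or leg were shifted in time as one piece. Thresholds then come out about the same either way up, probably because a body with intact limbs still looks human, so inversion harms both alternatives alike. In that case I would have to desynchronize the joints inside each limb.

But this loop draws a shift for every marker. A wrist is already out of step with its own elbow and shoulder, and shifting individual joints is an ordinary way to obtain the cost. Reusing three offsets across limbs would mainly help me match a whole-limb control, which our question does not require. I will keep the scrambling as written.

What remains is routine. I will flip both clips on inverted trials, hold duration constant, and run one staircase on scrambling strength per orientation. Then I will fit each volunteer's 75 percent correct thresholds and divide inverted by upright. A ratio reliably above one will answer my supervisor's question.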